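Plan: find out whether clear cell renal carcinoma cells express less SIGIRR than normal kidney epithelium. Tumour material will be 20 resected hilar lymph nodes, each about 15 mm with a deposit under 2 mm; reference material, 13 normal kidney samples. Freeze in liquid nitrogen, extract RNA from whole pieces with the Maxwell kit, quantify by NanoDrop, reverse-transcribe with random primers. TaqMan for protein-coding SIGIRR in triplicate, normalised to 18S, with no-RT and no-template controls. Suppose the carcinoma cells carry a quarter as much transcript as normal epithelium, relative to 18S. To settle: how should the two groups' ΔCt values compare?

A carcinoma cell in one of these nodes sits in a small deposit surrounded by densely packed lymphocytes. At resection it loses its blood supply and waits, increasingly hypoxic, until freezing stops its metabolism. Transcript could decay during that wait, but prompt, similar handling of both groups is unlikely to create or erase a fourfold difference. The cell should reach the freezer with its low SIGIRR level intact.

At homogenisation, however, its RNA mixes with that of every neighbour. A 2 mm deposit in a 15 mm node occupies roughly (2/15)³ of the volume, or 0.24%, and these deposits are smaller still. Even if tumour yielded five times as much RNA per volume, it would supply only about 1% of the total. A piece cut from the node might contain no tumour at all.

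The remaining RNA comes from leukocytes and stroma, which contribute both SIGIRR and nearly all the 18S. Pure carcinoma at a quarter of the normal level would give a ΔCt two cycles higher, but approaching that requires tumour to dominate the extract. If lymphoid tissue happened to match kidney, a 1% tumour contribution would lower the signal by 0.75%, or about 0.01 cycle. The no-RT and no-template controls would look clean throughout.

The groups therefore should not be expected to show the two-cycle gap predicted for the cancer cells. Their ΔCt values will compare lymph node with kidney, and any difference, in either direction, will reflect those tissues almost regardless of what the carcinoma expresses. Answering the question requires microdissecting the deposits and normal tubules, or using tumour-rich primary tissue confirmed by histology. RNA in situ hybridisation with a tumour marker would also show SIGIRR in the relevant cells.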